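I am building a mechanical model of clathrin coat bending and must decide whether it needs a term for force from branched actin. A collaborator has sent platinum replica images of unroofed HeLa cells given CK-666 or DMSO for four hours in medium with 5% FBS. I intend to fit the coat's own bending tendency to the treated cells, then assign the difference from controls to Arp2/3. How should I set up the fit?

Obtain a new set of cells treated in 0.1% serum, with loss of branched actin verified in the images, before fitting anything. Your fit assumes that treated coats have no help from branched networks, but these remain abundant when CK-666 is given in 2–10% serum. You would credit some of actin's work to the coat and might discard a term you need.

Ask your collaborator to proceed as follows.

1. Hold attached cells in DMEM with 0.1% FBS for roughly 18 hours.
2. Replace this with L-15 containing 0.1% FBS and 200 µM CK-666 for 4 hours at 37°C, without added CO₂.
3. Run a matching starved group with 0.2% DMSO, plus a reference in 10% FBS.
4. Plunge coverslips into ice-cold buffer containing 100 mM PIPES-KOH at pH 6.9, 1 mM MgCl₂, 1 mm EGTA and 2 µM phalloidin. Unroof with a one-second sonication and fix at once in 2% glutaraldehyde. Half a minute in warm, drug-free medium with serum lets branches regrow.

For each group, including your existing images, divide the number of lattices contacting branched actin by the total number of lattices. Do not count unbranched filaments, which persist. Accept a dataset only if controls retain networks and most treated lattices lack them. The serum effect is known only qualitatively, so there is no correction factor that could rescue the old data.

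Next, tabulate flat, domed and spherical lattices and their areas, and confirm any enlargement by fluorescence in intact cells. Fit the actin term to the difference between treated and starved vehicle cells. Using the fed reference would inflate it, because starvation alone somewhat favors large, flat lattices.

Should the cells lift off, drop the overnight step and try 100 µM for 4 hours in 0.1% FBS. If serum is indispensable, describe inhibition as partial and the fitted contribution as a probable underestimate. Apply the model only to substrate-attached membrane.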